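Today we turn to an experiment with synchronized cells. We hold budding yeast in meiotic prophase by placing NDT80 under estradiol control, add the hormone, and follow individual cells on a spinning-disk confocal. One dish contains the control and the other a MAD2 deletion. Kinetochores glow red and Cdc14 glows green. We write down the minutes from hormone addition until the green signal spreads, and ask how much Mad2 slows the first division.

Now, a shared start does not guarantee a shared order of events. Cells without Mad2 or Mad1 often let Cdc14 out before the kinetochore cluster has even divided. Call that anaphase, and you have placed anaphase ahead of metaphase. Cells without Mad3 keep the normal order, so checkpoint loss alone does not explain it.

What should you watch? Watch cohesin. Put the green tag on Rec8, and stop the clock when the bulk of it drops sharply and stays down. Some remains near the centromeres for the second division, so never wait for darkness.

Then give each cell two stopwatches. The first runs from the regathering of scattered kinetochores until they form two clusters. The second runs from there until Rec8 drops. In these mutants the first reads long and the second reads short. One stopwatch started at hormone addition lets those effects partly cancel.

We do not know why the order reverses. To see how often it happens under your synchronization conditions, subtract splitting time from release time in each Cdc14 cell and count the negatives.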